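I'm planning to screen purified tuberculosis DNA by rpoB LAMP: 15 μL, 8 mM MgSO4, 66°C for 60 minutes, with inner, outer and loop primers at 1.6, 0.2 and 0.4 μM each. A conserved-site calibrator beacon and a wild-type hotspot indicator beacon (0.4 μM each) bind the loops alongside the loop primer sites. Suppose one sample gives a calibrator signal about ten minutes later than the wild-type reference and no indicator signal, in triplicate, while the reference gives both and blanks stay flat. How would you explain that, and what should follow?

Let's start with what each beacon tells us. The calibrator says that rpoB amplified, and the indicator says whether its hotspot matches wild type. We have product without a match.

Could two beacons compete with the loop primers and hinder amplification? They bind beside the primer sites, and the reference gives both signals with the same mixture. Any general slowing affects both samples, and it would have to erase one signal selectively to explain this result.

Could the indicator simply be late? Both beacons read the same amplicon, so a ten-minute delay should shift them together. That would matter only if the calibrator barely rose before the run ended. The delay itself most likely reflects less template or mild inhibition, so we shouldn't use it for genotyping.

Our best reading is a hotspot mutation that prevents the indicator from binding, suggesting rifampicin resistance. We should report a presumptive rpoB mutant and sequence the resistance-determining region from the original DNA, because the beacon cannot distinguish a resistance mutation from a silent change. If an isolate is available, we add rifampicin susceptibility testing. The assay needs no redesign on this evidence.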